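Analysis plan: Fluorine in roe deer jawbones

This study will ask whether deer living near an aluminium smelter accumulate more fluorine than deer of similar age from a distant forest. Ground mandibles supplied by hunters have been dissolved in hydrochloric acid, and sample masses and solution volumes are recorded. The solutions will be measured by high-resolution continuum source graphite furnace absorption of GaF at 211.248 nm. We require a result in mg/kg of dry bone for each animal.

The critical choice is to vaporize only as hot as efficient GaF formation requires. Bone invites stronger heating, but calcium that is harmless at 1300 °C can depress recovery by around a fifth at 1600 °C, probably through CaF formation. Phosphate reads high even at the lower setting and worsens with heat. Aqueous calibration corrects neither error.

1. We will pretreat palladium–zirconium modifier (5 µg palladium) and 30 µg gallium at 1100 °C on a zirconium-coated platform. After cooling, we will inject 6 µL of sample, another 30 µg gallium and 20 µg sodium acetate.

2. Pyrolysis will be near 500 °C, since fluorine losses become substantial above 700 °C.

3. We will scan vaporization from 1000 to 1600 °C using standards and bone solutions, and adopt a temperature slightly above that giving the largest signal, typically 1300 °C.

4. We will verify recovery with and without calcium and phosphate at our samples' levels. The expected biases are only roughly known and may differ at higher calcium loads.

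5. Spectra will be inspected for the gallium line near 211.20 nm, which indicates excess reagent, and for dense structure suggesting phosphate. Any phosphate reference used for least-squares correction must be free of fluorine.

6. Solutions will be diluted toward 0.1 mg/L fluoride, which also eases acid suppression. Repeated blanks will track carryover and the gallium salt's contribution, which can be about 0.03 mg/L and limits dilution.

7. Unless dilution is many thousandfold, we will add 0.1 mg/L fluoride to an equally diluted aliquot, staying below about 0.4 mg/L. Integrated absorbances give c = c_added × (A_sample − A_blank)/(A_spiked − A_sample). Persistent phosphate structure will require further dilution, because addition cannot remove overlap.

8. We will multiply c by the dilution factor and solution volume in litres, then divide by dry mass in kilograms.

9. Identically extracted subsamples will be checked by fluoride electrode, with agreement expected only if the extracted fluorine is fluoride.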